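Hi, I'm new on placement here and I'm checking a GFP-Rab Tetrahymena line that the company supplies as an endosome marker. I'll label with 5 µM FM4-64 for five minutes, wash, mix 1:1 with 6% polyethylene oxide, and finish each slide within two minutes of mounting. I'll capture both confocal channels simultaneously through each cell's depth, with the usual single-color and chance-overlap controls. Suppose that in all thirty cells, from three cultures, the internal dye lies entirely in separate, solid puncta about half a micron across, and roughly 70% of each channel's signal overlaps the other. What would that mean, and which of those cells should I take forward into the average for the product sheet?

The thing we are trusting most is that FM4-64 got inside by endocytosis. If viscous polymer or coverslip pressure had injured the cells, dye could enter directly and stain internal membranes, overlapping with almost any membrane-bound GFP. But we would then expect a bright haze, connected networks or nuclear outlines. Dye confined entirely to separate puncta in every cell argues strongly against that, and two minutes on the slide leaves little time for deterioration.

We might also wonder whether these are feeding structures, since Tetrahymena swallows its surroundings readily. Food vacuoles are several microns across, though, and would appear as large rings or filled bodies. The contractile vacuole is also much too big. Half-micron spots fit small endosomes, and we would expect them to look solid because their lumens are barely within reach of the optics, if at all.

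Could the overlap itself be manufactured? The cells may still drift in 3% polymer, but simultaneous capture moves both colors together. It does permit GFP to bleed into the red channel, which our single-color controls address, while the chance-overlap control covers crowding. Imaging the whole depth means we have not picked flattering planes.

Nor does the unmatched 30% suggest a fault. A short pulse need not reach every Rab-positive compartment, and some dye will be in carriers lacking that Rab. Nothing described separates good cells from bad, so choosing among them would only bias our figure.

We should take all thirty forward, averaging within each culture and reporting the mean and spread of the three cultures for each direction of overlap. With the planned controls clean, we can be quite confident that the line marks endosomes, with about 70% mutual overlap with FM4-64 after a five-minute label.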